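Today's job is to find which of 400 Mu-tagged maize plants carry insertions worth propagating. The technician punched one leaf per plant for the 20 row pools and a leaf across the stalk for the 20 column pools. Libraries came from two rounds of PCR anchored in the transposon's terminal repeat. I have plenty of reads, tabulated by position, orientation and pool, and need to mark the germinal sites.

My instinct is to demand two junctions and a healthy count, but that would lose real insertions. Junctions amplify so unequally that one end can disappear despite deep sequencing. What repeats is a given insertion's recovery across pools. I will therefore sum whichever ends appear at each site, normalize for pool depth, and set a low floor from unrelated pools. Anything above it in exactly one row and one column gets marked, since a somatic event should miss the opposite leaf. My progeny checks will include faint and one-ended calls.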